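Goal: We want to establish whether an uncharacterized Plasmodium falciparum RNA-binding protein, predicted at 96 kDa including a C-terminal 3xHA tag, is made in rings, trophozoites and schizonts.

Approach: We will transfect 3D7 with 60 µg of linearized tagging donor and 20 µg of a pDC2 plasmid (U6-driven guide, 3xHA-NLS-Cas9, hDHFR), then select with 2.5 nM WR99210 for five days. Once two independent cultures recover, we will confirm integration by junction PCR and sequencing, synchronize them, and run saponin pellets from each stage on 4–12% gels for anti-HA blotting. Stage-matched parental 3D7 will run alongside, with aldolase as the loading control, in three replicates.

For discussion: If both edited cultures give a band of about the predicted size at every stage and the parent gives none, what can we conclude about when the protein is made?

Our transfection introduces two HA-tagged proteins, because the Cas9 on pDC2 carries the same epitope as our target. Intact Cas9 should run at 160 kDa or a little above, and a 4–12% gel will separate that easily from 96 kDa. However, a breakdown fragment that keeps the tag could run near our predicted size, and proteolysis can occur in the parasite or during preparation of saponin pellets. With Cas9 expressed across the cycle, such a fragment could appear at every stage.

Our controls would not expose this. Parental 3D7 excludes antibody cross-reaction with ordinary parasite or red cell proteins, but it lacks Cas9 as well as the tagged target. Both edited cultures received the same plasmid, so they could agree for the wrong reason. Junction PCR and sequencing show that the tag is correctly placed in at least some parasites, without identifying the protein on the blot, and aldolase only reports loading.

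Five days of WR99210 does work in our favour, since episomes tend to be lost once selection ends. Loss is gradual, though, and these uncloned cultures could still contain parasites with episomal or integrated plasmid. A band near 160 kDa would warn us of that, while its absence would be reassuring without settling the matter. We think a clean 96 kDa band is more likely to be our protein than Cas9, but a fragment need only fill in one otherwise negative stage to change our conclusion.

There is also a limit on the word "made". A blot measures accumulated protein, so a ring signal could come from protein synthesized in the preceding schizont and carried through invasion.

As planned, then, the result would show an HA-reactive species in all three stage preparations, without establishing that it is ours. We should clone the edited cultures and run the time course on integrants that are PCR-negative for the Cas9 sequence. If the band persists there, we can confidently say that the protein is present in rings, trophozoites and schizonts, while leaving the timing of its synthesis open.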